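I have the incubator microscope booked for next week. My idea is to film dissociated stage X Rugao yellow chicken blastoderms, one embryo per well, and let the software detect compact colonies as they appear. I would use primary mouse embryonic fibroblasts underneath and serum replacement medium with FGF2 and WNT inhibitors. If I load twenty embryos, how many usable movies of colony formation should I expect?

First I need to change the feeders to STO cells. On primary fibroblasts I should expect only about two useful wells, with the rest mostly showing differentiation. On STO, nearly all twenty should form stem-like colonies. Filming changes how I see the cultures, but the feeder still decides the yield, and even pairing two WNT inhibitors won't rescue the primary fibroblast wells. Why STO does better is unknown.

I'll treat STO with 10 µg/mL mitomycin C for two hours, freeze it, and thaw it onto 0.1% gelatin a day ahead. Each area pellucida gets one well of a 24-well plate, in avian knockout serum replacement medium with 2 µM IWR-1, 2.5 µM XAV-939 and 4 ng/mL FGF2. These cultures last only about six passages before slowing and differentiating, which is ample for my movies.

Our primary cells would first have to match working STO wells, using pooled spare embryos at equal live feeder density, scored after two to three days. For next week, I'm ordering STO and planning storage for twenty movies.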